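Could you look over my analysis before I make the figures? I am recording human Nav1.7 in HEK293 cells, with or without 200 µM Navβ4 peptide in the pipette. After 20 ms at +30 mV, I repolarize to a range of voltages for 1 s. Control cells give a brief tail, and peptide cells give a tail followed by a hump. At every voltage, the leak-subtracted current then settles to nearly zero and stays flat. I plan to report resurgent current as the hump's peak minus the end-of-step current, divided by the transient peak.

Take the largest inward current after the tail has decayed, searching the rest of the step, and subtract the end-of-step level just as you planned. Use your peptide-free cells to decide when the tail is over. Then divide by the same cell's peak transient current, multiply by 100, and plot the percentage against repolarization voltage. Put the controls through the same calculation to show how much noise alone contributes.

This analysis goes wrong when a separate current grows during repolarization and persists. That happens in Nav1.9, where probable window current builds over tens of milliseconds, well after the fast resurgent peak produced by A-type FHF proteins. There, the maximum can land on the late current, and subtracting the final level takes away current that was absent at the early peak.

Your traces settle near zero and remain flat for the rest of a full second, with and without peptide. Nothing late competes with the hump, and the end of the step is a sound baseline. Go ahead and make the figures.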